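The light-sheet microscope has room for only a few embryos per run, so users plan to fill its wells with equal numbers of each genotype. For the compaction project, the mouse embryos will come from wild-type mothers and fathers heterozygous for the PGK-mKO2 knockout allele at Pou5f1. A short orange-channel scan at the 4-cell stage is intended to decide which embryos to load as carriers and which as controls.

The usual preview scan treats dark embryos as noncarriers, but in mice this paternal reporter is weak until the 8-cell stage, so carriers risk being labelled as controls.

1. Load embryos without selecting by colour, because roughly half will be carriers anyway.
2. Keep them separate and record bright or dark calls at fixed settings, because this instrument's early sensitivity needs testing.
3. Genotype each by PCR after filming, and assign groups from those results.
4. Keep genotyping unless the 4-cell calls match, because the workable colour sort, from the compacted morula stage, comes too late for filming compaction.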